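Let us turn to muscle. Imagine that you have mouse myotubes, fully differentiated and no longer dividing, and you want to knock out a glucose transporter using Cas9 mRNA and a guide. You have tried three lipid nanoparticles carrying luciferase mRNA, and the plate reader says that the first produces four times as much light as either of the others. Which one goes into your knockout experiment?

You cannot tell yet. Think about what earned that light: a single transcript was delivered and translated. Now you are asking the particle to carry a far longer transcript, plus a little guide, and make both work in one cell. It may package, protect or release those differently, and your fourfold winner could finish last.

Someone usually suggests that saturation will merely narrow the lead. Saturation does narrow leads, but a change of cargo can reverse them. We have little evidence on how common that is, particularly in muscle, so we measure it.

Load all three particles with Cas9 mRNA and an identical chemically modified guide, half and half by mass. Borrow a starting dose from neurons, 125 ng of RNA per 20,000 cells in 100 µL, and run a lower one too, with at least three wells apiece. Allow about two weeks, then sequence. At each dose, divide one particle's mean indel fraction by another's, and check viability. Commit only when new particles and newly differentiated myotubes agree. The luciferase has told you that delivery occurs, and the sequencing tells you what to use.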